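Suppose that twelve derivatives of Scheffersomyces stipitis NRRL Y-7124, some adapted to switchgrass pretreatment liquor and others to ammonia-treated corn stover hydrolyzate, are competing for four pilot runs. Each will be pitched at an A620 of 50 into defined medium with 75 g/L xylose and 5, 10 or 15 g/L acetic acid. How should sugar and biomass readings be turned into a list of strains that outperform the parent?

Specific uptake is q = ΔS/(XΔt), where ΔS is xylose consumed per liter, X is mean biomass concentration and Δt is elapsed time. Average it over the acid levels.

With such a heavy pitch, much of the working biomass comes straight from the preculture. Each strain therefore has one rate after xylose growth, qx, and another after glucose growth, qg. Define its retention as f = qg/qx, which assumes nothing about the cause. If Rx and Rg are its rates relative to the similarly grown parent, then

Rg = Rx × f(strain)/f(parent).

The rankings are guaranteed to match if all strains share one f, but they don't. The parent retains about a third, whereas one liquor-adapted line retains nearly everything. A hypothetical Rx of 0.8 then becomes an Rg of 2.4. Conversely, low retention erases a lead in Rx. Neither ratio determines the other, and either alone can miss about half of the improved strains.

Hence preculture all twelve and the parent on each sugar, and rank Rx and Rg separately. Give the pilot runs to leaders from both rankings, and choose by volumetric and specific rates in real hydrolyzate.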